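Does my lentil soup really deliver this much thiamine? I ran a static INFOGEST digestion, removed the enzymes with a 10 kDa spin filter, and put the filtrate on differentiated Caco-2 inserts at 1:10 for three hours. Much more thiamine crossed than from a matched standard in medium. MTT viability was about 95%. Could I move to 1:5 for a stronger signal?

You may be measuring leakage. At 1:10, a 10 kDa filtrate can sharply reduce transepithelial resistance (TEER) without affecting MTT. Repeat with a 3 kDa membrane (4,000 × g, 60 minutes, 4°C), which usually spares the barrier at that dilution. Other labs report mixed outcomes, so measure TEER before and after dosing. The treated after/before ratio must be at least 80% of the medium-only ratio, and viability must also reach 80% of control. Dilute more if either fails. Whether 1:5 works depends on the food, so test your soup first.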